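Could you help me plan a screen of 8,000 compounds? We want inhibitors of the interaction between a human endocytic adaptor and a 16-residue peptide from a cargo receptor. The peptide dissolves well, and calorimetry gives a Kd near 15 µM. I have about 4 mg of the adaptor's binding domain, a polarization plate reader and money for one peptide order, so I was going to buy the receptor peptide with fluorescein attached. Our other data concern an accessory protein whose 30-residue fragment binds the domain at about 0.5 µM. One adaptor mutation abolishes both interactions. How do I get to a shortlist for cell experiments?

Polarization rises when a fluorescent peptide binds a protein and tumbles more slowly. A screen detects compounds that release this tracer, so much of it must start out bound. At 1 µM adaptor, only about 6% of your receptor peptide would be bound. Reaching half would take about 15 µM, which consumes your stock, and extra protein makes inhibitors look weaker. The dye could also make the peptide insoluble, even if attached far from the motif.

Put the fluorescein on the accessory fragment, and order the receptor peptide unlabeled. The tracer only has to report on the same site.

1. List all partners that may use that site, looking for shared key residues, interchangeable motifs and mutations that disrupt both interactions. Your mutation already points to the accessory protein.
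2. Label the tightest binder likely to stay soluble, keeping the boundaries known to bind. Here that is the 30-residue fragment. A labeled receptor peptide is an optional extra.
3. Check tracer solubility, then titrate protein to measure its Kd. Use a construct with an exposed site, since autoinhibitory segments can mask binding.
4. Set total protein to P = Kd × f/(1 − f) + f × L, where L is total tracer and f is the fraction bound, about 0.5. If Kd remains 0.5 µM, then 0.05 µM tracer needs about 0.53 µM protein.
5. Titrate unlabeled receptor peptide to roughly twenty times its expected inhibition constant, about 300 µM. Require a sigmoidal fall toward free-tracer polarization. This validates the tracer and provides your positive control. Fit the full competitive equilibrium, because the IC50 overstates the inhibition constant.
6. Check affinities without labels, but take working concentrations from your own polarization curve, since methods can differ severalfold. Revalidate in plates with DMSO before screening.
7. Shortlist only hits that also block the receptor itself, for example in a pull-down. Competition does not prove identical contacts. Hits may block both partners, and receptor-selective compounds may be missed.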